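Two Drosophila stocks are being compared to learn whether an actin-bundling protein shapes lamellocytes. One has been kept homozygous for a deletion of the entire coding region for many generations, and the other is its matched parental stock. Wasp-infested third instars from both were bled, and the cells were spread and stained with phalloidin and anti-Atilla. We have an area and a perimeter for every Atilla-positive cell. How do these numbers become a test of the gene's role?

An outline reflects the proteins present when a cell spreads, so begin with how much target protein remains. That amount is whatever survives from the precursor plus whatever has been made since.

Under RNAi, both terms can be substantial. Lamellocytes develop in roughly two days, so a late driver may leave old protein, and a weak one permits new synthesis. That is the reasoning for choosing Tep4-Gal4, which starts in progenitors and is stronger in lamellocytes than atilla-Gal4.

Here, however, neither the larvae nor their mothers carry the coding region. Both terms are zero, no driver is involved, and the ordinary comparison of genotypes is valid.

To separate shape from size, note that a circle has area A = πr² and perimeter P = 2πr. Therefore 4πA/P² equals one at any radius. Spikes add much perimeter and little area, pushing this circularity toward zero.

Calculate it for each cell, average circularity and area within each larva, and compare the stocks using larvae as replicates. Confirm any difference with a rescue construct.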